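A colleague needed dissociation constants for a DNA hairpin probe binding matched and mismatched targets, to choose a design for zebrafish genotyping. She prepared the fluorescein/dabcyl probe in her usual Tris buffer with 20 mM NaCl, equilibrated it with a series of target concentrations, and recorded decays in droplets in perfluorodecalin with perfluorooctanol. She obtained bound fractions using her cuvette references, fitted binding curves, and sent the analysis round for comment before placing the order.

The order should wait, because the bound fractions may be biased. Cuvette references need not describe a hairpin in this emulsion at 20 mM NaCl, where decays can be distorted even for a probe that is indifferent to salt in bulk. She should remake all solutions with 150 mM NaCl and verify that free and fully annealed probe each decay alike in droplets and cuvette. Evidence for that level is limited to one hairpin, so any remaining disagreement calls for more salt. She can then repeat the titrations and report constants for the validated buffer.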